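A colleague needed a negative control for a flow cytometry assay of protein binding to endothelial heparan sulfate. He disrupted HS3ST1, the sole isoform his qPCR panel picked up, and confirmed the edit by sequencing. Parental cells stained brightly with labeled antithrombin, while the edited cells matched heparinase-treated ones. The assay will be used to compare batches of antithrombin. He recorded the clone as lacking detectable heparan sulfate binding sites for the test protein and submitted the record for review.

The test protein is antithrombin itself, so the staining measures exactly the property he needs. Trouble arises when lost antithrombin binding is taken to mean that all 3-O-sulfate is gone, because a different ligand could use surviving motifs that both staining and qPCR miss. His record makes no such claim, and motifs that antithrombin does not bind cannot spoil this control. The reviewer approved it. He should run parental and edited cells together at the validated concentration, subtract the edited cells' signal, and compare batches as usual.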